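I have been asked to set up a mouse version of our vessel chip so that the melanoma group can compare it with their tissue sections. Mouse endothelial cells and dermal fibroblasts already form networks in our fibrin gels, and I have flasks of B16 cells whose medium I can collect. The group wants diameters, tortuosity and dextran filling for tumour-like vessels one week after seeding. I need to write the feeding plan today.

My first instinct is to mix tumour and endothelial media equally, but at that strength vessels tend to keep sprouting and widening until perfusion becomes unreliable. I will centre the plan on one-third conditioned medium.

The chips get complete medium for 24 hours, then lose supplemental VEGF and FGF, controls included. From 48 hours, each 3 mL of feed contains 1 mL of cleared B16 medium and 2 mL of fresh medium with the remaining supplements at 1.5 times normal strength. I will reset a 10 mm head and reverse flow daily.

That fraction rests on qualitative evidence from one colorectal line, so my mouse cells need their own check. I will try one-quarter too, alongside matched cell-free medium. Withdrawal is the schedule known to suit one-third, but some labs get perfusable unconditioned networks with continued factors. I will therefore pilot both schedules, with and without B16 medium.

On day seven I will pick a condition that gives wider, twisted vessels which 70 kDa dextran reliably crosses. Detached gel or blocked dextran means lowering the dose.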